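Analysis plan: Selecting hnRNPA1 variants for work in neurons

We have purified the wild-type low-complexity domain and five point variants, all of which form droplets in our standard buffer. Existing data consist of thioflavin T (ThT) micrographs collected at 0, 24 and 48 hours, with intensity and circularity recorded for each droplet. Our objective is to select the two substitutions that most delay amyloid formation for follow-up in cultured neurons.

Variants will be ranked by bulk ThT half-time, which requires new measurements. Droplet intensity and circularity will not enter the decision, even within a composite score. Condensates stain when fresh and can look unchanged as fibrils form, so an image-based ranking could label a fast converter as protective.

We will read sealed wells containing 15 µM ThT every 15 minutes from mixing, with matched protein concentration, temperature and agitation. After blank subtraction, we will calculate f(t) = (F(t) − F0)/(Fplateau − F0), taking F0 from fresh condensates. The time at f = 0.5 will be compared across independent preparations.

Only curves clearly exceeding control drift will be normalised. Unfinished curves will be extended, two-phase curves will receive two half-times, and flat curves will be recorded as no conversion detected.

A conversion call will also require new, unbranched fibrils by negative-stain electron microscopy. Any variant with a flat curve will undergo an electron microscopy time course before selection, because its fibrils might bind ThT poorly. The two variants with the longest verified delays will advance.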